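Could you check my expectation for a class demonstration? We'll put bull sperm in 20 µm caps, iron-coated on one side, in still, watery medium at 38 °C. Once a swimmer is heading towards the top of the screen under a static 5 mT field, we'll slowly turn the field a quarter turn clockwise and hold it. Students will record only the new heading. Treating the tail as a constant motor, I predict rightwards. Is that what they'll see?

You're assuming that a motor runs unchanged while its housing is held in line, and flexible motors often respond to being held. Yours can: this field may make capped sperm about 1.6 times faster than unguided ones at the same beat frequency, probably because checking the head's yaw alters the tail's wave.

For that to spoil a prediction, though, the answer must depend on speed, as a distance or an arrival time does. Your students are recording direction alone. The cap turns with the field and the tail pushes it forwards, so a faster cell finishes on the same heading as a slower one.

Run the demonstration as planned. The track may corkscrew a little, but they should see overall movement to the right.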